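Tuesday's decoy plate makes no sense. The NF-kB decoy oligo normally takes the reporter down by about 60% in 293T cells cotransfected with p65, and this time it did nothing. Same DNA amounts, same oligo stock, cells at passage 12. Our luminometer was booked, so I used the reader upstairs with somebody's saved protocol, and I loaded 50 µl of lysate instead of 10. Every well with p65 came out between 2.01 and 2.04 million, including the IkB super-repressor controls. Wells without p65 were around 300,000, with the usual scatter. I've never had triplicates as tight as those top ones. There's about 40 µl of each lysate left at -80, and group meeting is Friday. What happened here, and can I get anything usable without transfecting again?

You almost certainly saturated the upstairs reader. Five times the lysate on unfamiliar settings pinned every p65 well, even the super-repressor controls, at about 2 million. Those readings can't be rescued, but your frozen lysates should be fine.

1. Thaw them on ice, mix, and bring them to room temperature before assaying.
2. On your usual luminometer, test 10 µl of one p65-only lysate neat, 1:5 and 1:25 in lysis buffer. Counts should fall proportionally. If you're upstairs again, lower the gain.
3. Reread every sample with fresh substrate, using 10 µl at one dilution within the linear range.

If the super-repressor now drops clearly, you can trust the decoy comparison for Friday. Reread the wells without p65 too, so that everything is on the same scale.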